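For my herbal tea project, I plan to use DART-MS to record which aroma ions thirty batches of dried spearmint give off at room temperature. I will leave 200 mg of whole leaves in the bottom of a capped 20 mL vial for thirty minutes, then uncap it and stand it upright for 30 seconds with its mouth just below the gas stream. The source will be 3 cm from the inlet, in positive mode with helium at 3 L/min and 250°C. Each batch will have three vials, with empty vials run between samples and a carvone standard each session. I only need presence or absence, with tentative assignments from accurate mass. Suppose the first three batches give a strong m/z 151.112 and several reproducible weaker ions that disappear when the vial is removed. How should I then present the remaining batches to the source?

A strong ion at m/z 151.112 fits protonated carvone, which is what we would expect from spearmint. It would also answer my main doubt about an upright vial, which is whether enough vapour gets out of the mouth and into the gas stream. With several weaker ions turning up reproducibly as well, you would have good evidence that it does.

Now, could putting a vial there produce those ions without the mint contributing? Glass near the stream can disturb the flow and change how much room air is drawn in, and a warm rim or residue from a cap can give off compounds of its own. Those signals would also vanish when you took the vial away. But your empty vials do all the same things, so ions that appear only with leaves are very likely from the leaves. Their disappearance between samples also argues against carryover.

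The 250°C helium deserves a thought, because you want what comes off at room temperature. Your vapour builds up for thirty minutes away from the heat, and the leaves then sit several centimetres below a stream passing across the mouth for only thirty seconds. I would expect very little warming down there. Holding leaves in the stream or aiming the gas into the vial would probably give more peaks, but you would be driving off compounds with heat. Crushing them would rupture the oil glands. Either way, the later batches could look richer than the first three simply because of your handling.

Batches will vary somewhat in leaf size and moisture, and a little vapour will escape as you uncap. That would matter more if you were comparing concentrations. For presence or absence it should mainly affect ions near the detection limit, and your three vials will show which those are. The carvone standard will reveal a session with poor sensitivity, and calling the assignments tentative already allows for isomers.

So, given that result, I am confident you have a method that answers your question. Present the remaining twenty-seven batches exactly as you did the first three.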